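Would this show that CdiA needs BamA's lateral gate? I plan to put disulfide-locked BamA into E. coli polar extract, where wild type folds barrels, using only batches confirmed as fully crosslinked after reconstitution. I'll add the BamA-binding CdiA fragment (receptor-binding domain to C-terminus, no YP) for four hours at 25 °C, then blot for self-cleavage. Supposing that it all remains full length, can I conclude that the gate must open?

Most people will ask whether the lock really formed, but your batch check covers that.

The weak point is that your implied positive control belongs to a different process. When conditions are known to permit one activity of a protein, it's easy to assume that they permit the rest. If the activity you care about is already absent, any intervention will seem to abolish it.

You know that unlocked BamA folds barrels in extract. However, it gives no detectable cleavage of this CdiA fragment there, gate or no gate. The likely reason is that CdiA docks and then inserts itself, making its own demands on the bilayer. Your blank would be expected under either hypothesis, and you'd be claiming a gate requirement that CdiA probably doesn't have.

So no. A lipid's ability to support BamA's folding activity doesn't establish that CdiA can use BamA in it. Move the experiment into DMPC, which outperforms the other working lipids, saturated C10 and C12 PC. Use about 600 lipids per protein, 2.5 µM BamA and 1 µM CdiA, holding 25 °C steadily. Run wild type, locked BamA, the same mutant reduced, and empty liposomes. Wild type should pass 70% cleavage, while the receptor-free background stays near a tenth. If gate opening is unnecessary, the locked sample should also cleave well above that background.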